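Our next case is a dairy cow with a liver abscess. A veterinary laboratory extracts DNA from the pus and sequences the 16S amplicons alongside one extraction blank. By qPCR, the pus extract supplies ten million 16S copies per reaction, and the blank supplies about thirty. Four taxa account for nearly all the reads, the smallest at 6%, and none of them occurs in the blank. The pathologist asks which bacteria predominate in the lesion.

Can we simply name those four? Think about when a comparison with a blank misleads us. Reagents carry many contaminants at around one template per reaction or fewer, so a given tube receives them by luck. When a specimen brings little bacterial DNA of its own, those stray molecules win a visible share of the reads, even though the blank may have missed them. That is when you would judge taxa against a dominant contaminant within the specimen, or ask for replicate PCRs.

Now look at the load. Six percent of ten million is roughly six hundred thousand copies. Read shares are imperfect measures of template, but the entire reagent background is only a few dozen copies. A stray molecule cannot account for any of our four.

So we proceed in the ordinary way. We apply the routine quality filters, confirm that the blank shows nothing unusual, and report the four taxa with their relative abundances. The pathologist's question needs no additional cutoff and no repeat amplification.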